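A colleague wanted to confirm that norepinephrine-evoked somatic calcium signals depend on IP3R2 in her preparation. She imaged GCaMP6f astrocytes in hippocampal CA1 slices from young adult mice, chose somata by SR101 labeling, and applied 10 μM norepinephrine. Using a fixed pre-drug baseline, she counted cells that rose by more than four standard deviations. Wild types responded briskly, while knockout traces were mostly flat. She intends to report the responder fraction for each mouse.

Her analysis is appropriate. Responder fractions mislead when a knockout shrinks the signal but leaves it above threshold. That can happen in the VTA, where most somata lacking IP3R2 may retain a prolonged rise around a third the size of the wild-type oscillations. Evidence there is sparse, and labs differ even over whether wild types respond, so anyone working in that region should verify their controls and then compare amplitude, area and shape.

These slices come from CA1, where removing IP3R2 largely silences somata. Her wild types show that the drug arrived and the indicator worked. She selected cells independently of activity, and her fixed baseline would have preserved a slow plateau. The flat traces therefore provide the local check she needs, and counting captures the difference.

She should go ahead, dividing responding somata by all selected somata for each mouse and comparing genotypes with mice as the replicates. Representative traces can accompany the plot. She can conclude that these somatic responses depend largely on IP3R2.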